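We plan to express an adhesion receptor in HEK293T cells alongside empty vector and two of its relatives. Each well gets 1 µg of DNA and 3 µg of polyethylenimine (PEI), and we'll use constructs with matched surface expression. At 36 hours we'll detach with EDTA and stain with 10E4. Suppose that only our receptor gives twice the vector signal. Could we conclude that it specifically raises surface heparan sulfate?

Best answer: Most readers will ask whether any overexpressed membrane protein would do this, but your equally expressed relatives cover that.

What remains is that every group undergoes a treatment that itself moves the measurement. Holding such a treatment constant removes its influence only if all groups respond to it equally. A group that resists a decline ends up on top without having risen.

Here PEI draws heparan sulfate proteoglycans off the surface. If the vector and both relatives lost half their staining while your receptor's wells lost none, you'd get your doubling with no change in resting levels. Ephrin-B1 probably gives an apparent increase by such protection, although the mechanism is inferred and your receptor may differ.

So no: neither matched PEI nor control proteins can separate a gain from a prevented loss. Repeat all the plasmids with Lipofectamine and PEI side by side, adding untreated cells. Verify that lipid plus vector stains like untreated cells, and that receptor expression is similar with both reagents. An increase with both that also exceeds untreated cells supports your claim. If it appears only with PEI and merely approaches the untreated level, report it as PEI-dependent.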